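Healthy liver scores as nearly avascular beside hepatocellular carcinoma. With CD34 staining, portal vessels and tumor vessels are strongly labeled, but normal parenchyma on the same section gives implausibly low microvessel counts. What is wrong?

The stain is almost certainly working, but CD34 is the wrong marker for normal liver sinusoids. Their specialized endothelium is largely CD34 negative, except near portal tracts. In hepatocellular carcinoma, the sinusoids become capillarized and express it diffusely. Your counts therefore reflect a change in endothelial phenotype and miss most of the normal vascular bed. The strongly labeled portal vessels are your internal positive control, so pushing retrieval or antibody concentration will mainly add background.

To confirm this, stain an adjacent section for a sinusoidal marker such as CD32b or LYVE-1. You should see a dense network between the hepatocyte plates where CD34 showed almost nothing. Both markers vary across the lobule and are often lost in carcinoma, so neither works alone for comparing the two tissues.

If you want total vascularity, combine CD34 with one or both of them, ideally by multiplex immunofluorescence, and count anything lined by positive endothelium. Apply the same panel to both tissues. A chromogenic cocktail is a good alternative if liver autofluorescence is troublesome. CD31 alone is an unreliable substitute because its sinusoidal staining varies with the protocol. Measure vascular area fraction or use point counting, since interconnected sinusoids are hard to count as separate vessels, and exclude portal tracts, where LYVE-1 also labels lymphatics.

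If your interest is tumor angiogenesis or capillarization, keep the existing slides and report the result as CD34 positive microvessel density, with low values expected in normal liver. Sample the comparison tissue well away from the tumor edge and check it for fibrosis, because peritumoral and cirrhotic liver can acquire CD34 and raise your baseline.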